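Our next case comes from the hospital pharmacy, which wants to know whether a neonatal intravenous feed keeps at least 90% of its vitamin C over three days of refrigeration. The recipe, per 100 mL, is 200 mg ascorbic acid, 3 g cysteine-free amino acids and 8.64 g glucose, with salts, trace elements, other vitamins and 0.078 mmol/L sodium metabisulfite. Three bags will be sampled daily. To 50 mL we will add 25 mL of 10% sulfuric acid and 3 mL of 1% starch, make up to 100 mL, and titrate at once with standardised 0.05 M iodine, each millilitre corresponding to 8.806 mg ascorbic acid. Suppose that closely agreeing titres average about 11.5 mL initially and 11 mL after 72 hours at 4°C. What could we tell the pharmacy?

Your titres correspond to 101.3 mg and 96.9 mg of ascorbic acid per 50 mL, or about 203 and 194 mg per 100 mL, giving 95.7% retention. Since iodine responds to other reducing agents too, the question is whether something else could be holding up the final titre.

Metabisulfite is the obvious candidate, but there is very little. Your aliquot contains 0.0039 mmol, which consumes 0.0078 mmol of iodine, or about 0.16 mL. Subtracting that from both titres gives 95.6% retention, and if all the sulfite disappeared during storage, retention would be about 97%. An unchanging background would have to account for more than 6.5 mL to bring the true figure below 90%.

The rest of the feed is unlikely to supply that. There is no cysteine, glucose needs alkaline conditions to react appreciably with iodine, and strong acid with prompt titration suppresses reaction with methionine and the aromatic amino acids. The recipe also predicts 11.36 mL for ascorbic acid plus 0.16 mL for sulfite, almost exactly your starting value. Breakdown products would have to contribute about 0.8 mL of new reducing capacity to conceal a failure, which is implausible after so little apparent loss in the cold.

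Trace copper and iron can catalyse oxidation in the bag, but your assay would register that as a loss. The first product, dehydroascorbic acid, still has vitamin activity and is not titrated, so that omission makes your estimate conservative.

You can tell the pharmacy that this feed retains about 96% of its initial ascorbic acid after 72 hours at 4°C and meets the 90% criterion, which corresponds to a titre of about 10.4 mL. That applies to this recipe, bag type and refrigerated storage, and does not cover subsequent time at room temperature or under light during infusion.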